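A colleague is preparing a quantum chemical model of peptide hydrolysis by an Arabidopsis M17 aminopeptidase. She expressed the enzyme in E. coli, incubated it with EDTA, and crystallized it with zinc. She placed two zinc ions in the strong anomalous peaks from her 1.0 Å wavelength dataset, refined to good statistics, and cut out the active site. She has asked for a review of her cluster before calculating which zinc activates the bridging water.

The calculation depends on both ions being zinc, and that has not been shown. Such an enzyme can keep E. coli manganese at both positions despite this preparation. Evidence for this is limited, but her checks would miss it. Manganese also scatters anomalously at 1.0 Å, and its slightly longer bonds yield to zinc restraints. The cluster would then have the wrong element, geometry, and spin state.

She should first back-soak a crystal and look for fluorescence at 5.90 keV for manganese and 8.64 keV for zinc. Next, she should collect from it at 0.98 and 1.305 Å with Friedel mates unmerged, and compare model-phased anomalous maps at equal resolution, using sulfur peaks for calibration. Crossing the edge to 1.305 Å cuts zinc's signal about fivefold but multiplies manganese's by about 1.6. A rise argues against zinc, and the spectrum helps distinguish manganese from its neighbors.

She can then refine the supported metals and cut a new cluster. Even that will describe the crystallized enzyme without establishing the plant's own cofactor.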